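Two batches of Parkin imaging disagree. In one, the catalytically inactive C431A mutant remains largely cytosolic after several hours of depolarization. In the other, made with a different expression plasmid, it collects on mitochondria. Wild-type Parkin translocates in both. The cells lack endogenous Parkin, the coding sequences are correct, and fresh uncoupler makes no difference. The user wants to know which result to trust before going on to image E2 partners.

**Likely cause.** The plasmids may encode tags with different oligomeric states. GFP- or HA-tagged Parkin relies on depositing ubiquitin, which PINK1 phosphorylates to make more docking sites. Dimeric GST or oligomeric Ash lets C431A accumulate without that feedback, probably because each molecule bound to phospho-ubiquitin brings companions. Both results can therefore be real. Wild type conceals the difference because it recruits either way.

**Diagnosis.**

1. Identify each tag and check whether it self-associates. A dimer is enough.
2. Test wild type and C431A side by side with both kinds of tag, in cells with intact PINK1.
3. Add A320R to the mutant that translocates. Loss of recruitment indicates dependence on phospho-ubiquitin binding.
4. Score over 100 cells per condition in each of three experiments after three hours of depolarization or vehicle. Use Phos-tag gels if you need to confirm Parkin phosphorylation.

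**Remedy.** Trust the small or monomeric tag when asking whether recruitment requires catalysis. Rescue has been shown with overexpression in one cell line, so rely on the comparison above for yours. It does not establish normal kinetics or mitophagy.

**Continuing to E2 partners.** Here self-association helps, since a genuine partner tagged with ordinary GFP can remain diffuse.

1. Coexpress Ash-Parkin C431A and the E2 fused to tetrameric Azami-Green. Blocked transfer and multivalent binding produce foci.
2. Retain the E2's catalytic cysteine and delete any transmembrane anchor.
3. Image before and after depolarization to recognize baseline puncta or nuclear signal. Divide mitochondrial green intensity by total green intensity for each cell.
4. Include Azami-Green alone and a binding-defective E2 such as UBE2L3 F63R.
5. Verify E2 loading, then assay ubiquitination of isolated damaged mitochondria with active Parkin across tenfold enzyme dilutions. Foci alone show only binding.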